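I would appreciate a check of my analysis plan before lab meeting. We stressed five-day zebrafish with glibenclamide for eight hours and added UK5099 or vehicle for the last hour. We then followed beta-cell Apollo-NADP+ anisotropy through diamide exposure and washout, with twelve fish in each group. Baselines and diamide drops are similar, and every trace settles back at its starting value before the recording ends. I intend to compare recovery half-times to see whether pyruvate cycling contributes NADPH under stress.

Your half-time comparison is appropriate. Rate alone misleads when an inhibitor changes where recovery ends, as brief methotrexate does in stressed beta cells. Folate experiments have a further complication, since methotrexate given throughout the stress can erase that deficit, possibly through NAD kinase inhibition. You used only a short UK5099 treatment, and all your traces return to baseline, so you need neither extra dosing arms nor a different primary outcome.

For each fish, fit the washout phase and find the time from the start of washout until anisotropy is halfway between its oxidised and recovered levels. Treat the fish as the unit of replication, plot the individual values, and give the difference between groups with a confidence interval. Show the full traces as well, so your colleagues can see the matching baselines, drops and endpoints.

A longer half-time with UK5099 would support pyruvate cycling as a source of NADPH during stress. Describe that as pharmacological evidence, and bear in mind that it does not rule out contributions from other pathways.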